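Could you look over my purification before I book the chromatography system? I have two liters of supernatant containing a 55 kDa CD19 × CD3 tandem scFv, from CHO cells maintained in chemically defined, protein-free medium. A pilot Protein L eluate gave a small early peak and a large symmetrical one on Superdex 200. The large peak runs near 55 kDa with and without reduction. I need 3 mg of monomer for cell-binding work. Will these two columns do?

Yes, scale up the two columns you have.

Extra cleanup becomes necessary when the starting material contains bovine plasma or serum. Bovine IgG, albumin–product complexes and a kappa species of about 50 kDa can then survive Protein L capture, and a Protein G flow-through step is used to take out the IgG. Your cells grow in protein-free medium, so those contaminants have no source. Another column would only cost you product.

1. Clarify and filter the supernatant, then load it on Protein L within the resin's capacity.
2. Wash with PBS until the absorbance returns to baseline.
3. Elute with acid and neutralize immediately to limit aggregation.
4. Concentrate gently and run Superdex 200 in PBS, splitting the sample over several injections if necessary.
5. Check the fractions on your usual gel and pool the main peak. Leave out the early peak, which is probably product dimer or aggregate.
6. Measure concentration at 280 nm and confirm binding to both antigens.

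Use your pilot yield to check that two liters will supply 3 mg.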